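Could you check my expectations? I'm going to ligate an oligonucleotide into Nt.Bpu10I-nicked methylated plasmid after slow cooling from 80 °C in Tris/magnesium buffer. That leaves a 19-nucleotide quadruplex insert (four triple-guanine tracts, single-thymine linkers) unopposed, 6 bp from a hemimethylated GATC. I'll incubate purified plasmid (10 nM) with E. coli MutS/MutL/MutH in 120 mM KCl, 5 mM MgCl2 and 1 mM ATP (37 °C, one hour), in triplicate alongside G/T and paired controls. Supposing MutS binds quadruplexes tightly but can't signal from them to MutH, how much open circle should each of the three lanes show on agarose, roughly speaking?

My first question is whether the insert folds, since the annealing buffer has no potassium. But triple-guanine tracts with single-thymine linkers form an exceptionally stable parallel quadruplex, and there is no complementary strand to compete. In 120 mM KCl it should fold quickly compared with the hour's incubation, so I wouldn't expect much unfolded loop for MutS to signal from.

Next I wonder about the 6 bp spacing. MutS parked on the quadruplex could cover the GATC and obstruct MutH. Under your supposition, though, there is no activation to block, so this could only lower an already small background. It would matter if you later used a negative result to prove failed signalling, for which I'd want a more distant GATC.

Then I think about what counts as open circle. Ligation gives relaxed closed circles, which run with or near nicked ones unless an intercalator is present. Ordinary ethidium in the gel and buffer, about 0.5 µg/ml, separates them well. Any unligated material also runs as open circle, so I'd subtract each substrate's no-protein value.

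With that gel and active proteins, I'd expect the G/T lane to be mostly open circle, roughly 70 to 90%. The paired control should stay mostly closed, with roughly 5 to 20% open circle from residual nicks and mismatch-independent MutH activity. The quadruplex lane should resemble the paired control, also roughly 5 to 20%. The exact figures depend on your protein concentrations and ligation, but tight binding alone won't produce extra nicking.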